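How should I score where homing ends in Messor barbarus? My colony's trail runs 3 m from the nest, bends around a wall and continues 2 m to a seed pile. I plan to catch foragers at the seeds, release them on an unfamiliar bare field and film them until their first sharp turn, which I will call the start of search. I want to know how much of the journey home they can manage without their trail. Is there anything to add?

**Best answer:** Keep filming past the second turn, and test the headings after the first before calling them search.

Veromessor pergandei displaced from trails with one right-angle bend and 2–3 m legs follow the outer leg's homeward bearing, then turn about half to three-quarters of the way to the bend. They continue roughly on the inner leg's bearing and scatter only after turning again. Their running position estimate, or path integration, triggers the switch without pheromone or a view of the bend. Your species needs checking, but if it does likewise, your cutoff would discard a directed segment.

1. Measure each leg's inbound bearing, length and width. Allow a bearing tolerance of ±arctan(half-width/length). Overlay the route on the field, placing the capture point at the release point.
2. Film for five minutes, or longer if needed to get past the second turn. Split paths at turns exceeding 60° sustained for at least 20 cm, and measure each segment's heading from its own start.
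3. Starting with the post-turn segment, run a Rayleigh test on each segment across ants: Z = nr², where n counts ants and r is mean resultant length. A small sample can hide direction.
4. For directed segments, compare the mean heading's 95% confidence interval with the bearings of both legs, the bend and the release point. Report its width, since wide intervals match easily.
5. Calculate the bearing from each turning point to the overlaid nest as atan2(eastward offset, northward offset). Compare it with that ant's heading in a paired circular test to separate retracing from direct homing.

Before claiming retracing in Messor, displace about 15 nestmates each from a straight route and two with clearly different bends, all to one site. Headings that track the inner leg support it, whereas a fixed turn angle does not.

Score a route match as reorientation, however short the run, and score scatter or a return towards release as probable search.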